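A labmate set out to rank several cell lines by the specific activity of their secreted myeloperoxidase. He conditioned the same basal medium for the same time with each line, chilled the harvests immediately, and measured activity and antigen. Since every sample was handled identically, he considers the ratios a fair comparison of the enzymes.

Identical handling does not equalize hydrogen peroxide exposure. Each culture permanently inactivates its own share of myeloperoxidase before harvest, and that share still counts as antigen, so his ranking could even be backward.

He should start again with catalase in complete medium, shaded and changed daily. About 0.5 µM is a first guess, to be adjusted until every line's ratio levels off. He should add 50 nM more when collecting, then remove it by immunocapturing the myeloperoxidase and washing, so the assay keeps its peroxide. Only differences that withstand saturating catalase implicate the enzyme.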